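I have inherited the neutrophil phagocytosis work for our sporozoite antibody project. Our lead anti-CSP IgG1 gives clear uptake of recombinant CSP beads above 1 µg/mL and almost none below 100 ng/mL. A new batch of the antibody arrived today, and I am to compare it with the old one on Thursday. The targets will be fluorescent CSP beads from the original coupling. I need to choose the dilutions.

Do I need to shift the range? I would if I were moving to live sporozoites, because beads can greatly understate potency against parasites, and I would then center on low ng/mL doses. But Thursday's targets are the very beads that produced our curve, so that curve applies directly. A low ng/mL series would mostly measure background.

I will run the usual threefold dilutions from 10 µg/mL to about 14 ng/mL, with both batches side by side, one neutrophil donor and a no-antibody control, and then compare the curves.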